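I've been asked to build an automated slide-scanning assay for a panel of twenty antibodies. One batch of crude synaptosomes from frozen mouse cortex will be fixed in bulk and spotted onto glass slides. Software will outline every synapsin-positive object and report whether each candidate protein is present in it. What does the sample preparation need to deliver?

It needs to deliver separate particles, because the software will credit everything within an outline to one terminal. Bulk formaldehyde fixation works against me. Even 1% for 10 minutes at 4°C, followed by glycine, clumps this material. Ethylene glycol bis(succinimidyl succinate), or EGS, leaves it looking no more clumped than before and is compatible with antibodies. That is an assessment of appearance with no counts behind it, so I'll include my own comparison.

I'll make the slides first so the sample never waits for them. They get 1% (v/v) 3-aminopropyltriethoxysilane for 20 minutes at 60°C, a rinse and time to dry. The resulting positive charge attracts the negatively charged synaptosomes.

Then I'll take up the pellet in ice-cold PBS, push it once through a 27-gauge needle, and fix for 10 minutes in 2–2.5 mM EGS in PBS. The quench is 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Each spot sits for an hour, with no centrifugation. Wash resistance hasn't been formally tested, so I'll scan some fields on either side of a wash.

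That still leaves aggregates that form without fixative. When differently dyed aliquots are pelleted together in PBS, roughly a tenth of flow cytometry events can be expected to carry both dyes, and same-color aggregates come on top of that. I have no figure for my workflow. I'll skip every avoidable spin and delay. Sucrose/EDTA/Tris would lessen aggregation upstream, but Tris uses up EGS, so it can't enter the fixation.

My pilot will have unfixed, formaldehyde and EGS spots at equal density for brightfield. Those reveal only added clumps, and thinner spotting addresses only accidental neighbors. I'll therefore also count objects positive for both VGLUT1 and VGAT, which mostly mark different terminals.

If everything clumps or double positives appear, I'll tighten handling and rescan. If neither fixative adds either, both are usable. If formaldehyde alone does, the panel runs on EGS.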